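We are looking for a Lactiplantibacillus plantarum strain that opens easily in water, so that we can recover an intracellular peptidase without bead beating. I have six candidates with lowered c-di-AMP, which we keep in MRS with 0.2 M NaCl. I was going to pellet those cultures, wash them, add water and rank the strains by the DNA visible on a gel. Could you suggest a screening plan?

Nucleic acid release in water depends on how cells were grown as well as on their genotype. Low-c-di-AMP lactococci can stay intact after rich or salted growth despite washing, so your salted MRS might conceal good candidates. Reserve it for maintenance. Subculture the candidates and their parent 1:100 into glucose-yeast extract broth without NaCl, and shock them at matched density, keeping salted duplicates as rescue controls. If growth requires salt, use the minimum throughout. I am extrapolating across species, so first compare both media using one candidate and the parent.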